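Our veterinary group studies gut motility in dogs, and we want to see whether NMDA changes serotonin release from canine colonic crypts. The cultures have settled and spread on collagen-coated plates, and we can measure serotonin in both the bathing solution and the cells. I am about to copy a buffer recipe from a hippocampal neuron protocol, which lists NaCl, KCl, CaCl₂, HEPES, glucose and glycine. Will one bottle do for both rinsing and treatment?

That recipe lacks magnesium, so add 1.2 mM MgCl₂ before using it for either. Neuronal protocols omit it to unblock NMDA channels, but attached primary crypts may soon float off without it, even with CaCl₂ in the bottle. Rinsing would then discard your cells, and losses during treatment would make the released share of serotonin look too large.

This has only been described informally, so find out what dog crypts tolerate. Keeping rinses at 1.2 mM, put extra wells through a complete mock assay at 1.2, 0.6, 0.3 and 0.1 mM. Score the same microscope fields at both ends, and compare LDH leakage, resting release and forskolin/IBMX stimulation. Your treatment buffer can drop to the lowest level that performs as well as 1.2 mM. If none does, slightly raised KCl may loosen the block, though it needs matched controls because it also drives release.

Thereafter, always spin samples and confirm attachment, and doubt any gain that coincides with lower total serotonin. Remember too that retained magnesium can hide a real receptor response.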